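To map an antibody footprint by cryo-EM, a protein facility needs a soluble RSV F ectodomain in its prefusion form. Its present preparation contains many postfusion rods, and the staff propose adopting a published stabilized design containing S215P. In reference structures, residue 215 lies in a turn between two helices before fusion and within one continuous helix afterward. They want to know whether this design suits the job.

Particle counts reflect which conformations the protein reaches and remains in before freezing. Proline affects this because it lacks a backbone amide hydrogen and fits poorly inside a straight helix.

Let p(s) be the free-energy cost of the substitution in state s. The gap between any competing state and the desired one then changes by ΔΔG = p(competitor) − p(desired). A positive value favors the desired state. Because refolding is effectively irreversible, this suggests a direction without predicting exact fractions.

Trouble arises when the site is helical in the desired state too. In HSV-1 gB, the central helix is straight in both closed and postfusion trimers, but kinked in the primed intermediate. For H516P, p(closed) probably exceeds p(primed), so ΔΔG is negative and the intermediate accumulates.

Here, residue 215 already occupies a turn before fusion. Thus p(prefusion) is small, p(postfusion) is large, and ΔΔG is positive. The proline impedes straightening of the hinge while sparing the starting fold.

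The facility should use the published design, add the antibody Fab, and collect and classify particles as usual.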